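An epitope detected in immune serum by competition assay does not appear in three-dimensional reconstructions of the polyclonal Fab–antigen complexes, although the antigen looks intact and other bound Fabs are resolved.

Most likely, those antibodies are too scarce or bind too weakly as Fabs to form a class. Competition assays benefit from bivalent IgG, whereas EM needs a monovalent Fab to survive purification.

The quickest test is to repeat the competition with serum, purified IgG and Fab, matching binding-site concentrations for the last two and using the EM antigen.

- If IgG competes but Fab doesn't, suspect lost avidity, once a gel excludes overdigestion. Increase the Fab to 1 mg or more per 15 µg of antigen, incubate overnight, and replace SEC with a quick cleanup or crosslink lightly beforehand. Extra Fab alone won't prevent dissociation on the column.
- If Fab competes, it may still fall off during SEC, or the class may be rare or flexible. Collect more particles, symmetry-expand where appropriate, and run focused classification without alignment over the site. Check the 2D classes too, since flexible Fabs can vanish in 3D.
- If a resolved Fab lies near the site, the competition may be steric, with no missing antibody. Dock the probe Fab into your map and look for clashes, allowing for the bulk of IgG.
- If only serum competes, purification probably lost the activity, such as IgA, IgM or IgG3 on protein A. Test the flow-through.

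If the donor has met related strains, as with influenza, also try an older one they probably encountered, since recalled Fabs may stay bound to it longer. Image it separately, with a pre-vaccination sample to distinguish boosting from existing immunity.

If it remains invisible, compare serum binding to wild-type and epitope-knockout antigen, or deplete the dominant specificities and image what remains. Absence from a map alone doesn't establish absence from serum.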